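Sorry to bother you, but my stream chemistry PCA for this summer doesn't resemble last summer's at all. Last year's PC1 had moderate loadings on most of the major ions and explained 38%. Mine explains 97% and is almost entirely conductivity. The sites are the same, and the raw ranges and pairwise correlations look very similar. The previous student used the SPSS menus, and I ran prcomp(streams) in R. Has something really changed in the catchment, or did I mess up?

Your catchment is almost certainly fine, and you've just met a difference in software defaults. SPSS runs PCA on the correlation matrix, which gives every variable equal variance, whereas prcomp centres the data but doesn't scale it. Conductivity usually has a much larger numerical spread than the ion concentrations, so it takes over PC1.

Run p <- prcomp(streams, scale. = TRUE), then summary(p). Since your pairwise correlations resemble last year's, you should get a PC1 near 38% with the major ions loading together. You can confirm the cause with sapply(streams, var), where conductivity should dwarf everything else.

The loadings may still look smaller than last year's, because R reports unit-length eigenvectors while SPSS multiplies them by each component's standard deviation. Use sweep(p$rotation, 2, p$sdev, "*") to get numbers comparable with the SPSS Component Matrix. Don't worry if all the signs on a component are reversed, as its direction is arbitrary.

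If a mismatch remains, check whether the previous student reported the Rotated Component Matrix, in which case you'll need the same rotation and number of components. Also check for log transformation and how missing values and non-detects were handled. The cleanest test is to run last year's raw data through your script and reproduce the 38%.

To look for real change between summers, stack both years in one scaled PCA and see how each site moves, or compare concentrations paired by site. Separate PCAs would miss a uniform rise or fall, since each is centred on its own year's means.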